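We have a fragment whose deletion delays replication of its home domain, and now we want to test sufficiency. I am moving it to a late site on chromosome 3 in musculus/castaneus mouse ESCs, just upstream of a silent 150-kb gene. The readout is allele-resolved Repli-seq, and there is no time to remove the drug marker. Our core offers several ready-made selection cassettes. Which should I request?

Ask for human PGK driving a compact, polyadenylated marker, oriented away from that 150-kb gene. Have the core confirm the species from the sequence, because a map labelled "PGK" is ambiguous. Both mouse PGK and CAG can produce the very advance you hope to attribute to your fragment. The human promoter is unlikely to, unless it transcribes something long, which is why orientation matters here.

Your site is untested, so target a fragment-free cassette in parallel. Interpret the fragment only if that control keeps parental timing, and look for readthrough in nascent RNA from both lines.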